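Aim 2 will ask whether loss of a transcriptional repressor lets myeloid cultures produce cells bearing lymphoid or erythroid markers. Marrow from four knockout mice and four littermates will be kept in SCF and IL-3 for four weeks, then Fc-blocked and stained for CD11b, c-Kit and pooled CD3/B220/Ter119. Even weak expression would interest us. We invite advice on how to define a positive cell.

Reviewer's comment: This aim rests on attributing a faint signal to one part of a reagent, its recognition site. If the baseline lacks the whole reagent, everything its other parts do will be added to that signal. Malaria researchers meet this when they fuse candidate gene-activating domains to the DNA-binding protein TetR. TetR alone can drive their reporter, by an unknown route, so an inert domain can look active.

The equivalent mistake would be to gate on a fluorescence-minus-one tube, which contains no lineage antibodies. Four-week IL-3 cultures are generally dominated by mast cells, which bind antibodies nonspecifically and form a broad, dim population. You would report expression that isn't there, and a genotype that simply made more mast cells would appear to switch lineage.

Please define positivity, for each genotype, against the full panel with the lineage antibodies exchanged for controls of identical isotype, fluorochrome and concentration. That tube's 99.5th percentile is a reasonable starting boundary. Do not assume that Fc block suffices. Add heparin to every tube before staining to suppress the binding, and titrate it so that true positives in fresh marrow keep their brightness.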